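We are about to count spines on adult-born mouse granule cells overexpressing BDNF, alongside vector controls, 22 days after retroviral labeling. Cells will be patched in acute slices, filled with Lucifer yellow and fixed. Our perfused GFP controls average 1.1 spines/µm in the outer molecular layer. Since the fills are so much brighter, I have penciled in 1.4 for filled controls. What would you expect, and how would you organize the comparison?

Immature granule cells that are patched, filled and fixed in slices can display about 45% fewer spines per micrometer than perfused cells, even when intensely labeled. Newly formed spines may withdraw, though the cause is unsettled. The extra spines seen in sliced CA1 belong to different, unpatched neurons and should not guide your forecast.

1. Pencil in 1.1 × 0.56, or about 0.6 spines/µm. Allow at least 0.45 to 0.85, because the evidence behind this multiplier is slim.
2. Pilot both preparations at the same cell age and layer, holding time since slicing, fill duration and fixation constant. Your own multiplier is the filled mean divided by the perfused mean.
3. Image unpatched labeled neighbors. If they fall below perfused cells, suspect slicing or fixation. If filled cells fall further, suspect patching or filling.
4. Compare BDNF and vector cells within one preparation, using the same marker at similar brightness. Keep perfused and filled densities separate.
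5. Expect the fold change to transfer better than the absolute difference, and verify that it does. Choose your sample size for a difference only a little over half that expected after perfusion.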